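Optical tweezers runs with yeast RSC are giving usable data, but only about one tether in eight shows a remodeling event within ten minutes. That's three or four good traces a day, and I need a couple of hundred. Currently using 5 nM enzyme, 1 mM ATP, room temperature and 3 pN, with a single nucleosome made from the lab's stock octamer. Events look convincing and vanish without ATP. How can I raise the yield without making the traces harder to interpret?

My best bet is that you're limited by RSC finding the nucleosome, so I'd load it beforehand. Incubate each tether in 10 to 20 nM RSC without ATP for a minute or two, then move it into ATP without enzyme. This gives a defined start time and limits repeat binding. Without separate channels, prebind in the tube and flow in ATP.

Next, make sure 5 nM is really reaching the tether. Passivate with BSA or casein, use short tubing, and dilute enzyme freshly every hour or so. A yield that falls through the session points to enzyme decay.

Also pull about twenty silent tethers to high force after recording and look for the inner-wrap rip of roughly 25 nm. If many lack it, retitrate the octamer, and keep nucleosomes concentrated until just before use, as they fall apart when dilute.

If the nucleosomes are there and binding still seems limiting, change the octamer. Your stock is presumably unmodified, and H3 acetylation, particularly at K14, improves RSC recruitment, but skip this if you need unmodified chromatin. Check the stock's species too, since vertebrate histones differ from yeast's, enough to slow yeast INO80 considerably. RSC may not share that preference, so compare bulk remodeling rates on identical DNA first, and switch to yeast histones only if they're clearly faster. After either change, compare event size and speed with your existing traces before pooling.

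Leave force, ATP and temperature alone, since changing them alters the events themselves. The fallback is 15 to 20 nM free RSC, with a bare DNA control for nucleosome-independent looping. If successful traces mostly start early, abandon silent tethers after three to five minutes.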